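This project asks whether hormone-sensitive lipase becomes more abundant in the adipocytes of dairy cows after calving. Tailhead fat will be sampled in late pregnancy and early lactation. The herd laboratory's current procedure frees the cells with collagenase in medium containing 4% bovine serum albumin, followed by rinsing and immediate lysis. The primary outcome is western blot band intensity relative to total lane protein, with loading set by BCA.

We will amend the procedure so that neither digestion nor wash buffers contain added albumin. Rinsing removes it unreliably, even when repeated three more times, and the residue is measured as cellular protein. A lysate that is one-third albumin would understate lipase abundance by one-third, and uneven carryover could imitate a calving effect. Albumin can also attract antibodies, so bands at 60–65 kDa will be treated as suspect. Because there is little evidence on yield without albumin, we will first process one biopsy under both conditions and compare cell recovery and albumin staining.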